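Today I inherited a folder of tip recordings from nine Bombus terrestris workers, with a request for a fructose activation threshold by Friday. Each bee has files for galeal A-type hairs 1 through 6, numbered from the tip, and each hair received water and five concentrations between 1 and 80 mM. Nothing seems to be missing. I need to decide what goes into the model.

Normally I would keep everything and subtract blanks or add a position term, but both assume a constant background. Hairs 4–6 fire more to water, and solutes suppress that firing, so lost water spikes could cancel genuine fructose spikes and raise my threshold. Sorting won't tell them apart either. I'll therefore use hairs 1–3 from all nine bees and find the lowest concentration that significantly exceeds water there. The positional difference isn't widely confirmed, so I'll check it in the water files before looking at fructose.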